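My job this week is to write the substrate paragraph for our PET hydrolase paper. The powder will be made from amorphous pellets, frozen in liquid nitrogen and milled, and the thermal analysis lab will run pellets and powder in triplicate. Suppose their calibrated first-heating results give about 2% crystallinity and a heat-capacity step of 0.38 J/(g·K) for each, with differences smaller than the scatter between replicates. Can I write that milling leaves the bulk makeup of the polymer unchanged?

I would hesitate if crystallinity were my only evidence. Long wet homogenization of amorphous film, or milling pellets without pre-freezing, can increase the rigid amorphous fraction at the expense of the mobile one while crystallinity stays put. Freezing alone would not entitle me to assume a match either.

In this case, though, I also have the heat-capacity step at the glass transition, and it comes from the first heating, before melting could erase any effect of the mill. It agrees between pellets and powder.

The mobile fraction is that step divided by 0.405 J/(g·K), so 0.38 gives about 0.94 for both. With crystallinity at 0.02, the rigid fraction is 1 − 0.02 − 0.94, or about 0.04, again for both. The three fractions must add up to one, so matching two of them leaves no room for a hidden difference in the third.

I have no need to request another run. I will list the values with their scatter and write that the bulk crystalline, mobile amorphous and rigid amorphous fractions are unchanged within measurement error.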